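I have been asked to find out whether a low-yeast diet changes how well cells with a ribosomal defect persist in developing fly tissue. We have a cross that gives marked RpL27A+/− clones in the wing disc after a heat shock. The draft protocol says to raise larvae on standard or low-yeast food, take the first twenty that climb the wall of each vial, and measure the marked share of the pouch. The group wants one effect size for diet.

The first twenty larvae up the wall will be an unknown mixture of males and females. That matters because Minute cells cover substantially less of the pouch in males, sometimes with hardly any overlap between the sexes. My mean would be pM + (1 − p)F, where p is the male fraction and M and F are the male and female means. If I happened to collect more females from the low-yeast vials, the diet would appear to protect the clones even if it did nothing.

So my first change is to sex every larva before dissection, using the large, clear gonads of males. I will use females throughout. If the group later wants males too, I will take them from the same vials and analyse them separately.

Next, each heat-shock batch needs females from both diets, since coverage shifts between batches even within a sex. I will calculate loser area divided by pouch area for each disc and estimate the diet effect within batches.

Area will not tell me whether cells are being killed, so I will also stain for apoptosis. I need stacks through the full depth, because dying cells tend to sit basally. I will score the apoptotic fraction of loser cells within about 8 µm of winners, and separately in clone centres. Border death shows no detectable sex difference and is fairly steady between batches.

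Then I will read the two measures together. Lower coverage with unchanged border death would suggest a growth effect, while border death can fall without any gain in area. If I suspect uneven induction, I can test neutral clones and an autosomal hs-FLP.

The evidence for the sex gap comes from one laboratory and its mechanism is unknown. I can check its size on our food by comparing brothers and sisters from one vial.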